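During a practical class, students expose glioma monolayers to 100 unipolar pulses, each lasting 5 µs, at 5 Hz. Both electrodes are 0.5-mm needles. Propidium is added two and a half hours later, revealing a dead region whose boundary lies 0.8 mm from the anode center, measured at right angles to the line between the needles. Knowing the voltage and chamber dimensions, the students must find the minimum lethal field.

**1. Does the class need different electrodes or a fresh plate?**

No. A larger cathode is called for when lethal unipolar trains use pulses of around 100 µs or more, which can coat a thin one with field-distorting gas. These pulses last 5 µs, so equal thin needles are appropriate. Next-day staining can overstate the threshold as detachment and repopulation shrink the lesion, but this plate was stained within the recommended 2–4 hours.

**2. How should the students obtain the answer?**

They should use the boundary as measured. They simulate their needles, well, and liquid depth at 1 V, then read the field at the 0.8-mm boundary point, about 5 µm above the base. Multiplying that field per volt by the applied voltage gives the threshold, with no correction.

**3. How far can they trust it?**

It describes this monolayer at this pulse duration, count, and rate. Because laboratories have had mixed results with the technique, the students should try a second voltage, expecting a shifted boundary and an unchanged threshold.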